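Reading quickly, I would have picked the most dilute gel that gives good vessel networks on a plate for embedding brain organoids. That would be a mistake. The plate involves no handling or shaking, and soft droplets break when they meet either, so the apparent winner fails in use.

The export protein SEC23A sets a similar trap. Cells depleted of it move modest amounts of cargo to their surface nearly on time, probably helped by a sister protein, but fall behind when producing a lot. Each shortfall shows itself only when there is enough work to do.

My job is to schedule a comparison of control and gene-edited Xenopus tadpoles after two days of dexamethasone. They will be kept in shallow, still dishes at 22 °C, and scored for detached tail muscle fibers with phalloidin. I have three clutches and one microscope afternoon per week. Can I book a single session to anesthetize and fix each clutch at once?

That timetable never asks the tails to work hard. The fiber attachments are my droplets, and swimming effort is my cargo load. I might spend three weeks collecting zeros and decide that the gene is irrelevant. With SEC23A I could simply analyze the busiest cells separately, but fixed tadpoles carry no label of their effort, so I must supply it beforehand.

In zebrafish, dexamethasone can leave fibers looking normal, probably for lack of movement, and an hour awake at 39 °C before fixation brings out detachment. I can only suspect this in tadpoles, and that temperature could kill them. I will first pilot a tolerable swimming stimulus, such as a gentle current, looking for mild damage with drug and almost none with vehicle. If it works, I will book staggered slots, allowing about an hour of challenge immediately before each fixation, with genotypes side by side and unchallenged siblings in every slot.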